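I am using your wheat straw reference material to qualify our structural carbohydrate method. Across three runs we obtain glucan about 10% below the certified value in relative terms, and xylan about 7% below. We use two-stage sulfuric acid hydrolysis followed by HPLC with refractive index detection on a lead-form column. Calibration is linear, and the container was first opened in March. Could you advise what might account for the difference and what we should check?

The likeliest explanation is moisture uptake lowering both results, with incomplete hydrolysis accounting for the extra glucan loss.

Certified values are normally on a dry basis, and opened straw can hold 5 to 10% water. Dry a separate portion at 105 °C, or as the certificate directs, on the day of weighing and recalculate. Also confirm that you match the certificate's basis for extractives and for anhydro sugars (factors of 0.90 for glucose and 0.88 for xylose).

Next, check the first stage, since cellulose is harder to dissolve than xylan. Use 300 mg in 3.00 mL of verified 72% acid at 30 °C for 60 minutes, stirring every 5 to 10 minutes. Add 84 mL of water and hold at 121 °C for a full hour. High acid-insoluble residue or a cellobiose peak suggests incomplete hydrolysis.

Autoclave sugar recovery standards alongside and correct for their losses, which calibration does not cover. Typical recoveries are about 95% for glucose and 85 to 90% for xylose. Neutralise with calcium carbonate only to pH 5 to 6, as overshooting loses sugar.

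If the gap remains, run an unopened unit beside this one, and send us the lot number, calculations and chromatograms.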